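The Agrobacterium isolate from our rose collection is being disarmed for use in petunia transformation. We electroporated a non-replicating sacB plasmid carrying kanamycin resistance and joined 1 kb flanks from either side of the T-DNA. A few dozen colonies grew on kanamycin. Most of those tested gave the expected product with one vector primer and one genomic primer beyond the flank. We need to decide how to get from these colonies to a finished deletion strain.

1. Take the junction-positive colonies forward to ordinary sucrose counterselection. A replicating donor with color markers is worth building when a strain yields no first crossover. Here, PCR links the vector to DNA beyond the arm, so that crossover has already happened.
2. Purify several integrants and grow them separately overnight without antibiotics. This allows a second crossover to remove the vector.
3. Spread dilutions on M9 with 10% sucrose, which selects against cells that still express sacB.
4. Patch survivors onto plates with and without kanamycin. Keep the sensitive ones, since sacB mutants can survive while retaining the backbone.
5. Screen with primers outside both flanks, and with a pair inside the T-DNA. The second crossover can either restore the parent or make the deletion, so look for the short spanning product and no internal product.
6. Sequence a candidate's genome to verify the unmarked deletion and the rest of the Ti plasmid.
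7. Confirm that it forms no galls while the parent does. Assay reporter transfer separately to show that it still delivers DNA.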